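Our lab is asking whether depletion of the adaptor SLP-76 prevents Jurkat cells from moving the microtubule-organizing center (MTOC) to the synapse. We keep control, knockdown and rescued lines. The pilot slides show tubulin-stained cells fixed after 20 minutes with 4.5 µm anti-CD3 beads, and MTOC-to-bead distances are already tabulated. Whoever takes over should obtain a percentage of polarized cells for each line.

1. **Run the comparison on flat glass.** This choice matters most. Jurkat cells can engulf these beads efficiently, leaving them near the MTOC without a surface synapse. Differences between lines could thus reflect uptake. Repeats reproduce that bias, and non-activating beads may be taken up less, so neither excludes it.

2. **Treat chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C.** This creates a capture surface that cells cannot internalize.

3. **Keep cells on ice for 20 minutes in mouse anti-CD3 at 1 µg/ml.** The cold allows binding while holding back signaling.

4. **Move them into the chambers for 15 minutes at 37°C, then add warm 4% paraformaldehyde.** Warm fixation helps preserve microtubules.

5. **Permeabilize, and label with phalloidin and rabbit anti-tubulin.** A mouse primary would need a secondary that also recognizes the anti-CD3.

6. **Image random fields with roughly 0.2 µm between slices.** Include every cell, and at least 70 per line, so that appearance does not guide selection.

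7. **Inspect xz and yz views.** Require the MTOC to be both central and at the coated surface, since a top view cannot show its height. Report the percentage meeting both conditions.

8. **Include a non-activating adhesive surface.** Its distribution sets any numerical threshold. Record MTOC height as a fraction of cell height too, because flattening alone lowers the MTOC.

9. **Describe the pilot values as proximity, noting possible engulfment.** To interpret them further, locate the beads in stacks with a cortical actin stain, report the enclosed or deeply wrapped fraction, and rescore surface contacts only. The evidence for Jurkat uptake is qualitative, so this count is your guide. Rare uptake leaves beads usable. Frequent uptake cannot be repaired by exclusions, because the cells that remain may not represent the line. Apply the same check to any follow-up in primary T cells, which can also engulf beads.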